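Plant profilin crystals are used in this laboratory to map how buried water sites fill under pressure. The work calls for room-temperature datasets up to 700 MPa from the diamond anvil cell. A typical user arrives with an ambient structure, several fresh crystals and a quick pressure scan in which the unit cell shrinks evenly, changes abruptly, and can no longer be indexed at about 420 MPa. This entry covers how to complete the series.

Leave a fresh crystal overnight well below the pressure where indexing failed, and only then go higher.

1. Stabilize it in the pressure medium. Use that medium for the ambient reference too, because additives such as concentrated PEG can order loops.
2. Compress to about two-thirds of the failure pressure, here 280 MPa. Confirm that volume is still falling linearly, which indicates that you are short of the transition.
3. Wait 12–16 hours. This is the essential step. Lattices are thought to switch together slowly, so an uninterrupted climb can mix conformers and destroy order before any wait at the target begins.
4. Keep the crystal even if its pattern fades somewhat, because diffraction can improve beyond the transition.
5. Remeasure pressure, which can drift, and ascend. Increments of 50 MPa every 5–10 minutes are sensible but untested.
6. Collect when pressure and cell dimensions stop changing, so that all frames describe one state.
7. After a failure, use a new crystal and lengthen or relocate the hold, because these settings rest on thin evidence. Expect no rescue if the protein unfolds.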